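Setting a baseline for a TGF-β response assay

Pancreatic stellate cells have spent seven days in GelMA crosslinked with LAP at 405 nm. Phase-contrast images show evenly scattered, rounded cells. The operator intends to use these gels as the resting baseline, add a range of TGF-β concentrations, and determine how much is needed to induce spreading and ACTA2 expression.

Run a live/dead stain before dosing. Rounded cells may be dying from nominally mild LAP and light exposure, which would distort the whole response curve.

If death is substantial, remake the gels. Give the cultures 5 mM neutralized N-acetylcysteine for two hours at 37 °C, remove it with three PBS washes to preserve gelation, then harvest and encapsulate promptly. Expect better, though incomplete, survival and networks within a week without added TGF-β. Spreading alone therefore cannot report the response. Measure baseline ACTA2 against monolayers, and recheck viability beyond day 7, where protection is unverified.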